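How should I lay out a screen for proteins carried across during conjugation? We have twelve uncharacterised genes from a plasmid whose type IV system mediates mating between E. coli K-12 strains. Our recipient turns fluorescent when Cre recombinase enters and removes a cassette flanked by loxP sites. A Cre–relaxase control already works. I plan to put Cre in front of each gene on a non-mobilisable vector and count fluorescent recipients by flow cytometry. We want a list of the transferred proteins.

**Best answer:** The customary design puts Cre at the N-terminus to leave a C-terminal signal free, but it can leave real substrates off your list. A reporter may obstruct a signal, folding or chaperone binding, and some type IV substrates move efficiently only when it sits at their C-terminus. Even proteins with a common domain can have opposite preferences, so test both ends of every candidate.

1. Make Cre–candidate and candidate–Cre for each gene, giving 24 constructs. Hold the promoter and vector constant, and allow a stop codon only at the end of each fusion. Leave truncations until you have a working orientation.
2. Add Cre alone and your relaxase fusion in its established orientation.
3. Check every fusion by immunoblot. This confirms production, but a plentiful, intact protein may still be impossible to export.
4. Run independent matings for each construct from both wild-type and secretion-defective donors, using the same mating time.
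5. Define background from your own unmated recipients and Cre-only matings. Before believing any negative, confirm that the relaxase signal depends on secretion in this same assay.
6. Assess the two fusions separately. If either reproducibly exceeds background and drops clearly with the defective donor, you have support for transfer. Averaging could bury that signal.
7. If one fusion is negative and its partner is missing or unexpressed, enter "inconclusive" and get the partner working. More matings with the first would only repeat its bias. If both are expressed and negative with sound controls, enter "translocation not detected", along with the orientations and mating times.

The evidence for this advice is narrow and comes from CyaA fusions. Cre also adds a sizeable protein to one end, but I cannot tell you how often that will matter. Comparing your paired constructs will show you. Also, success with candidate–Cre would not prove an N-terminal signal, which needs separate mapping.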